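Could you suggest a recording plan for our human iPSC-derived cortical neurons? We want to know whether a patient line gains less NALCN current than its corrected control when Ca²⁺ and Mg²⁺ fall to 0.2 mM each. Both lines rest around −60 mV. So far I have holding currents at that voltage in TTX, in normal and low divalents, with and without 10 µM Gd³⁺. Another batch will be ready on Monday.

Add voltage steps from −100 to −50 mV. Low divalents can recruit a Gd³⁺-sensitive outward current that hides NALCN near rest and could mimic a patient deficit. Whether your lines have it needs checking.

At each voltage, subtract the low-minus-normal response in Gd³⁺ from that without it. If this difference reverses well below 0 mV, take its −100 mV value, where contamination appears minimal, and multiply by 0.6 for your resting driving force.

Report that alongside the direct reading. It is approximate and no ceiling, because scaling assumes constant conductance and hyperpolarization can reduce NALCN conductance in cell lines.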